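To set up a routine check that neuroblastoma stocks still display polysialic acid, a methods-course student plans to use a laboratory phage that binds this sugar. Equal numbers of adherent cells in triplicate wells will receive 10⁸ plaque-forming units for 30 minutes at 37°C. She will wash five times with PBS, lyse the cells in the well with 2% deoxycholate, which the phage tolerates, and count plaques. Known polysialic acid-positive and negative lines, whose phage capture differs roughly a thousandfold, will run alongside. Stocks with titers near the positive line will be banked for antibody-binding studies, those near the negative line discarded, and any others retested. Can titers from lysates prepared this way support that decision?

The decision requires plaque counts to separate cells that display polysialic acid from cells that have lost it. At 37°C, some bound phage may be internalized, and lysis will pool these with phage on the surface. That would compromise a measurement of surface binding alone, but uptake through polysialic acid still requires the sugar to have been displayed. Some internalized phage might be inactivated, although 30 minutes allows limited time for this, and the positive line undergoes the same treatment. Even a severalfold loss is small against a thousandfold window.

Carryover of free phage could narrow that window. However, if each wash leaves a generous 5% of the liquid, five washes reduce 10⁸ units to about 30. Sticking to cells or plastic will probably set the background, and the negative line measures that.

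Saturation is another possibility. Assuming around 10⁵ cells per well, there are a thousand phage per cell, and diffusion over roughly 0.1 mm in half an hour will deliver only a fraction of them. Capture could therefore be limited by delivery and insensitive to modest reductions in the sugar. This would matter for quantifying density, but the check concerns continued display, and a stock in which most cells have lost the sugar should still fall well below the positive line.

Finally, the phage tolerates deoxycholate, but the plating bacteria will also encounter it. Even 100 µL of neat lysate in 3 mL of top agar gives less than 0.1%, and positive lysates will need substantial further dilution to be countable. Detergent is therefore an implausible cause of a positive stock reading as negative.

None of these effects threatens a coarse classification with concurrent reference lines and retesting of intermediate results. The titers can support the decision, and she should proceed as planned.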